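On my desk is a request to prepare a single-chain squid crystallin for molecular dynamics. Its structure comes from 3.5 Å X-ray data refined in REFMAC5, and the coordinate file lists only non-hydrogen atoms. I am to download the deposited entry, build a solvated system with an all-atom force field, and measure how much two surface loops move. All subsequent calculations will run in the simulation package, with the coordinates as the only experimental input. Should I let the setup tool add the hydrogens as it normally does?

Yes, I'll add the hydrogens and prepare the system in the normal way. The resolution and the program name catch my eye because riding hydrogens do carry a cost in one setting. When a single-chain protein is refined in REFMAC5 against data worse than 3 Å, including them usually raises R free by about half a percentage point, and I would leave them out of such a run by default.

That penalty needs a refinement against diffraction data, though, and my job contains none. I am starting from finished coordinates and working entirely in a simulation package. No reflections are being fitted, and the deposited model and its R free stay as they are. Whatever makes hydrogens costly during refinement has nothing to act on here.

An all-atom force field, meanwhile, needs those atoms to represent charges, contacts and hydrogen bonds. I'll have the setup tool build all the hydrogens for the intended pH, then solvate, minimise and equilibrate as usual, and start the production runs for the loop measurements.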